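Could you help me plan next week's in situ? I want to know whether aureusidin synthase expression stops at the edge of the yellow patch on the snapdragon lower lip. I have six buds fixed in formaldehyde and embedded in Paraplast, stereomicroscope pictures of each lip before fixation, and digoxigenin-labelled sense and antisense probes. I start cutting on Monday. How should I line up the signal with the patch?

The natural first move is to transfer the patch edge from your stereomicroscope pictures, but curvature and shrinkage make that approximate. Yellow aurone can remain visible in wax sections until you dewax and process them, so add a photography session on the day your slides are dry.

1. Cut across the patch edge and inspect an unstained section in its wax. Look for yellow in the expected cell layer, clear tissue beyond it, and agreement with adjacent sections.
2. **Photograph all sections before they enter clearing agent.** Lock exposure and white balance, take overviews and close-ups, and log their positions. Continue only when the edge is legible in the saved files.
3. Hybridize, using the sense slides to check that leftover pigment is not mimicking signal.
4. Reimage those fields and align them on veins and distinctive cells, never on the patch edge.
5. Mark both boundaries independently and count the epidermal cells between them in each bud. Offsets below the error at spare landmarks are unresolved.

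Retention is a qualitative observation and may vary by protocol. Keep your fresh pictures for checking it, and as a fallback.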